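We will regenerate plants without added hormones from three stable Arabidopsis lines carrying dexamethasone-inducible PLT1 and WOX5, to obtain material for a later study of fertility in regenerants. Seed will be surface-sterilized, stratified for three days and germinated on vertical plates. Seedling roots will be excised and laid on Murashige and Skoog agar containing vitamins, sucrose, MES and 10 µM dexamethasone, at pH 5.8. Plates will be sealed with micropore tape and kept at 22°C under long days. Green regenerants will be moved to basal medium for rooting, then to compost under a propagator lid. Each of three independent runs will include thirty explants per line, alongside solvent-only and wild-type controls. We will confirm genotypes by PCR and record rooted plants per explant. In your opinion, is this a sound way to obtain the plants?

The first thing to work out is whether two root regulators can give us whole plants. PLT1 and WOX5 normally maintain the root stem cell niche, so we might fear getting only more roots. However, conventional regeneration also passes through a state resembling a root meristem, in which these factors help confer the ability to form other organs. Inducing both is therefore a reasonable route to reprogramming, with the tissue supplying its own hormones. Dexamethasone serves only as the switch.

Could continued induction trap the tissue in an immature state? It could if we never withdrew it, but green regenerants move to basal medium, where the inducer should dwindle and normal development can resume. Excised roots have lost their supply from the shoot, yet sucrose and vitamins support them, while long days allow greening. The dexamethasone dose is ordinary, MES steadies the pH, and micropore tape limits ethylene accumulation.

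We should also ask whether something could pass for induced regeneration. A scrap of shoot left on an explant might grow, but it should do so on solvent-only plates too. Wild-type controls reveal effects of the chemical itself, and three lines make an insertion-site accident unlikely. Roots can turn green without forming shoots, but we count rooted plants, so greening alone will not inflate success.

The later fertility work raises the possibility that leaky expression or time in culture affects flowering and seed set. Those are matters for that study to examine, and they do not prevent us from producing its material. With 270 induced explants across the lines and runs, even a modest success rate should supply useful numbers, and the propagator lid protects them during the move to compost.

I would go ahead as planned. I am fairly confident that this is a sound way to obtain the plants, and the main remaining risk is uneven yield among lines, which our records will already reveal.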